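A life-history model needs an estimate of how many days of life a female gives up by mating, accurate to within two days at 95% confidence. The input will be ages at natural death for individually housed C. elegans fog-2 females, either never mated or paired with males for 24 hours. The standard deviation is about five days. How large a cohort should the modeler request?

With D deaths per group and standard deviation s, the difference in means has variance 2s²/D. Its 95% margin h is about two standard errors, so D = 8s²/h² = 50.

However, each female meets just one of four main fates: vulval rupture, internal hatching, desiccation or age-related death. If the first three have probabilities r, b and w, then N females supply D = N(1 − r − b − w).

Virgins have no embryos, so b is zero, and w is tiny, but r can exceed one half. Mating brings r near zero while raising b to about one half, because stored sperm remain as egg laying fails. Either way, the bracket is about 0.40–0.45.

Thus N = 50 / 0.40 = 125 per group, divided again by mating success for the paired group. Starting only 50 would widen the margin to about three days.

Laboratories disagree on these probabilities, so estimate them locally by following a pilot to extinction. The resulting cost compares differently selected survivors, so run the model again with rupture and hatching included as deaths.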